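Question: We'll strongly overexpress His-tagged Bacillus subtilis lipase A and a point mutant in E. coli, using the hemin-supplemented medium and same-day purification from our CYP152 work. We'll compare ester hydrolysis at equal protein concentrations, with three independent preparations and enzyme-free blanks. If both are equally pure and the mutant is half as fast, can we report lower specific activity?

Best answer: Most people would ask about spontaneous ester hydrolysis, which your blanks account for. Another consideration is that you're dividing activity by the mass of an overproduced protein. When an enzyme needs a separate component, copies missing it add mass without adding activity. Your CYP152s can be half heme-free despite supplementation, which is why their lysates benefit from 16 hours with 0.02 mg hemin per mg total protein before purification.

That problem requires a cofactor site to fill. Lipase A catalyzes hydrolysis with its own amino acid residues and needs no cofactor, whatever the medium contains. Purify on the same day as planned, and report a reproducible halving as lower specific activity under your assay conditions.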